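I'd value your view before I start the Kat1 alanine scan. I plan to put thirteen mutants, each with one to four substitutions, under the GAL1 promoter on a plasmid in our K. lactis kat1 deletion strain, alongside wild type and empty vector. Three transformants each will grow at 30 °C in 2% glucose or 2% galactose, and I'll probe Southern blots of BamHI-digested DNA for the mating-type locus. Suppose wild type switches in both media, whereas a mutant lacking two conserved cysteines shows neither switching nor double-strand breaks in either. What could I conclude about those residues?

Between your plasmid and a switched band, Kat1 has to be made, fold, enter the nucleus, bind the locus and cut it, after which the cell repairs the break. The Southern reports only the last two steps.

The mutant could drop out early simply because there is less of it. Your two media help to size that risk. Wild type switches even in glucose, so leaky GAL1 expression supplies enough protein, and galactose should provide considerably more. The mutant would have to lose more than that whole induction margin, which makes a modest reduction in expression or stability an unlikely explanation. Near-complete misfolding or degradation remains possible, particularly if the cysteines hold a structural zinc ion, but that would itself be a requirement for those residues in making functional Kat1.

Further along, breaks might form and be repaired too quickly to see. However, the mutant cells have the same repair machinery as your wild-type control, and switched products would accumulate even if breaks were fleeting. The absence of both points to failure at or before cleavage.

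You could conclude that the cysteine pair, meaning at least one of the two, is required for Kat1 to produce detectable breaks and switching in vivo, and that raising expression does not overcome the defect. That does not assign them a catalytic or zinc-binding role. Single substitutions would show whether each matters, and an immunoblot of soluble protein followed by a DNA-binding assay would help separate a structural role from one in binding or cutting.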